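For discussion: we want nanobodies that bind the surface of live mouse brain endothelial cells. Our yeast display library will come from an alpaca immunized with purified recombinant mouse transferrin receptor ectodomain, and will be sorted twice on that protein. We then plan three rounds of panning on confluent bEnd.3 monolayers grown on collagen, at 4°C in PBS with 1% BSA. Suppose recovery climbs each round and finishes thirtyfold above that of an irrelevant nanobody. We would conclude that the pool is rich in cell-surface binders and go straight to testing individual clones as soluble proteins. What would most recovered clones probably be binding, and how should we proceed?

A monolayer offers yeast more than cell membranes. There is also collagen, deposited matrix and adsorbed serum protein, and binders to any of these could give rising recovery. With a naive library, or one raised against whole cells, I would take that possibility seriously.

Here, though, the alpaca sees purified receptor ectodomain, and the library is sorted twice on it before meeting cells. Matrix binders should be scarce by then, with receptor binders holding a large head start. Clones against a purification tag or a surface exposed only on the recombinant protein may survive sorting, but the monolayer gives them nothing to enrich on.

Is the receptor available? bEnd.3 cells express mouse transferrin receptor, and although much of it is intracellular, multivalent yeast should be able to hold on to the surface fraction. Working at 4°C suppresses internalization, and using intact monolayers avoids protease damage from harvesting. The thirtyfold margin over an irrelevant nanobody argues against ordinary yeast adhesion. It cannot exclude individual sticky clones, but the prior antigen selection and BSA make their dominance unlikely.

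Avidity means some clones will bind more weakly as soluble monomers, which is exactly what the planned next step will reveal.

I think it likely that most recovered clones bind accessible epitopes of native transferrin receptor on the cell surface. I would proceed straight to testing individual soluble nanobodies on live cells, as proposed.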